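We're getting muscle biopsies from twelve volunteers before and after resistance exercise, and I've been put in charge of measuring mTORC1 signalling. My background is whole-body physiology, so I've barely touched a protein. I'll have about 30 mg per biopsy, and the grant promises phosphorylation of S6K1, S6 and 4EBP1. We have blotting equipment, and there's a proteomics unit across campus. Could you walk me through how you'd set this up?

I'd use Western blots, which are standard for these three targets and need only part of your tissue. Discovery phosphoproteomics can miss your promised sites, so use the unit only if you want a broader survey or they can run targeted assays.

Standardise feeding and prior exercise, since amino acids activate mTORC1 too. Take the second biopsy about an hour after exercise, through a separate incision. Quickly blot off blood, trim fat, freeze in liquid nitrogen and store at −80 °C.

Homogenise about 20 mg, keeping the rest frozen, in 200 µL of ice-cold RIPA buffer with fresh protease and phosphatase inhibitors. Spin at 10,000 g for ten minutes at 4 °C and measure the supernatant by BCA assay, expecting roughly 1 mg or more. Dilute to 2 µg/µL in reducing Laemmli buffer, heat at 95 °C for five minutes and aliquot.

Load about 20 to 30 µg per lane, with each volunteer's pair adjacent and a pooled reference on every gel. Use 10% gels for S6K1 and S6, and 15% for 4EBP1, transferring to 0.2 µm membrane to retain this small protein. Image a total protein stain, block for an hour, and incubate overnight at 4 °C with antibodies against S6K1 Thr389, S6 Ser240/244 and 4EBP1 Thr37/46, typically at 1:1,000 in 5% BSA in TBST. Wash, add secondary antibody for an hour, wash again and image without saturation.

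Measure each target's total on parallel blots, correct for loading, and compare phospho-to-total ratios with a paired test on log values. Expect clearer increases in S6K1 and S6 than in 4EBP1, which often barely moves and normally runs as several bands.

The usual Thr37/46 antibody binds 4EBP1 with either or both sites phosphorylated, so a shift from one phosphate to two can look flat, though this may not be the reason in muscle. If you need to resolve a flat result, ask the unit to digest 100 to 200 µg of protein from your spare tissue, capture the peptide with that antibody and measure each form by mass spectrometry against its own spiked, isotope-labelled standard.

Before touching the biopsies, practise with an experienced blotter on spare muscle, ideally rodent with and without insulin, and run a loading series to find the linear range. Thr389 is usually the faintest signal, so if it stays weak, try a sandwich immunoassay for that target.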